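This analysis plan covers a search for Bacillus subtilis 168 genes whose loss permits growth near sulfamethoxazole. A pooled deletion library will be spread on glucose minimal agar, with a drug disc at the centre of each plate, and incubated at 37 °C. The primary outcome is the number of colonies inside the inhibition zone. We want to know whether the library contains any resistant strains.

Zones empty at 48 hours will be treated as inconclusive. In laboratory E. coli on supplemented M63, sulfamethoxazole-resistant colonies emerge slowly, and Bacillus may behave similarly. The customary week recovers E. coli mutants, although it has not been compared directly with earlier scoring.

We will photograph triplicate library and parent-only plates, protected from drying, daily on days two through seven, counting within the 48-hour zone edge. Early colonies without a later excess will justify 48 hours. Uniformly empty or overgrown zones will leave timing unresolved. If late library colonies clearly outnumber controls, we will score when that excess plateaus and validate those hits.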